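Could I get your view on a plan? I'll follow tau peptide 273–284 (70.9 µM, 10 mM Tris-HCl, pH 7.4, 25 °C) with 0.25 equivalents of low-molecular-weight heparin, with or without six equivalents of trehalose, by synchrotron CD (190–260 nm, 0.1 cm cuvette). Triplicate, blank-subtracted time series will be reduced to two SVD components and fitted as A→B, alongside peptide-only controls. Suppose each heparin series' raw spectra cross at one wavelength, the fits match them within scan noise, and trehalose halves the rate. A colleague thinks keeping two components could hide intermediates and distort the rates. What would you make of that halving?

I'd take the halving at face value. Provided it is well outside the scatter of your triplicates, trehalose slows the heparin-induced conformational change about twofold under these conditions.

Could keeping two components have thrown something away? It could if a third species with a distinct spectrum built up to an appreciable level. But then I'd expect the crossing point to drift or smear as that species rose and fell. Yours stays at one wavelength in each heparin series, and you see that in the raw spectra, before SVD has touched them. That is how a changing mixture of two spectral forms behaves.

An intermediate might happen to share the same ellipticity at that wavelength, so the fits are the stronger evidence. If it differed elsewhere between 190 and 260 nm, a two-component model would leave systematic residuals that grow and fade with time. Your fits reproduce the measured spectra within scan noise, so what you discarded is essentially noise, and putting it back wouldn't move a rate by a factor of two. The same holds with and without trehalose, so the model isn't describing one condition well and forcing the other.

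There could still be a fleeting species, or one whose CD looks just like A or B, but extra components wouldn't recover it. It also wouldn't alter the observation that the spectrum takes twice as long to change. It just means that A→B describes the observable conversion, and that its rate constant is an apparent one.

I'd keep the analysis as planned and report both rate constants with their replicate uncertainties, noting that six equivalents of trehalose, about 0.43 mM, doubles the half-time. Show the raw overlays and residuals beside the peptide-only controls, and readers will see why two components were enough.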